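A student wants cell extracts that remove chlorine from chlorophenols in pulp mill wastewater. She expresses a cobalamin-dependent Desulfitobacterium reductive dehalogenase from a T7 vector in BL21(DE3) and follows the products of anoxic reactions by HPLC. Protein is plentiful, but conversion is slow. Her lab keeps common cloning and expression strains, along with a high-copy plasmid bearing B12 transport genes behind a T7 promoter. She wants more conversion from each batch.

**What should she change first?**
She should try trc-driven expression in DH5α, which can give much more activity even without extra transporters. Abundant protein achieves nothing unless it folds and receives its cofactors.

**Is the transport plasmid pointless in a strain without T7 polymerase?**
No. Omitting it could sacrifice about half the cobalt loading and activity. Its many copies may permit sufficient background expression.

**How should she verify the choice?**
With so few enzymes tested, she should measure conversion per cell mass herself, comparing hosts with identical plasmids and the helper against empty vector.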